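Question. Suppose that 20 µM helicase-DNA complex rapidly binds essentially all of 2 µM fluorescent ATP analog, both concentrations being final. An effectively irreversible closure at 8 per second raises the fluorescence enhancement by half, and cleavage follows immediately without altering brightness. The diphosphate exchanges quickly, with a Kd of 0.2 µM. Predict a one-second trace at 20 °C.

Model answer. The instrument adds signals from bound and free molecules, and such a total can conceal a gain in one population behind a loss in another. In single turnovers, diphosphate leaving the enzyme can dim enough to cancel the brightening from closure.

That requires a substantial share of product to remain unbound. Here the enzyme concentration is a hundred times the diphosphate Kd, so occupancy is about 20/20.2, or 99%. Quick dissociation doesn't matter, because rebinding keeps the product on the enzyme.

The straightforward prediction therefore holds, and the analog is suitable as it stands. Expect a rapid binding jump, followed by a rise about half as large at roughly 8 per second. Fit two exponentials, with the slower carrying about a third of the total amplitude and giving the closure rate.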